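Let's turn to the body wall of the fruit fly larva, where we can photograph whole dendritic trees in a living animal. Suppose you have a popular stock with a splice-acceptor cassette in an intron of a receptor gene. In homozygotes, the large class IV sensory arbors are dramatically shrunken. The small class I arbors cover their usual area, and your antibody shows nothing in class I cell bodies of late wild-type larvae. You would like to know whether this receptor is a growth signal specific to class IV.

Ask yourself what is still on that chromosome. Every coding exon is there. Whenever splicing skips the cassette, the cell can make normal receptor. If class IV needs a lot and class I needs a little, you get exactly this picture, although both need the gene. A dramatic phenotype tells you only that one process ran short.

So your most important job is to test an inherited deletion. First, remove early coding sequence that all isoforms need. Second, identify carriers, cross away the editing transgenes, and backcross for about five generations to a common background. Third, intercross heterozygotes. With normal survival, a quarter of the larvae will be null and a quarter wild type. Fourth, confirm by western blot, with a validated antibody, that the protein is gone. Check young stages too, because mothers can load product into the egg.

Fifth, measure both neuron classes in deletion, insertion and wild-type larvae of the same age. Give heterozygotes their own column, since one missing copy may matter. If class I shrinks only in the deletion, your apparent specificity came from the allele. That is still indirect evidence of leakage, so, sixth, look for correctly spliced message and full-length receptor in the insertion stock. Some traps are true nulls, and if yours matches the deletion on every readout, keep it.

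What about that blank stain? You looked at cell bodies at one age. The receptor could be in the dendrites, or present earlier. Tag the endogenous gene and image whole neurons throughout development.

Finally, to learn which cells must make the receptor, put a conditional allele over the deletion, with deletion heterozygotes as your baseline. Remove it from neurons, epidermis and both, and compare each with the null, because neighbors can compensate.

Until the deletion is measured, your notebook should say, "No class I defect was detected with this allele."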